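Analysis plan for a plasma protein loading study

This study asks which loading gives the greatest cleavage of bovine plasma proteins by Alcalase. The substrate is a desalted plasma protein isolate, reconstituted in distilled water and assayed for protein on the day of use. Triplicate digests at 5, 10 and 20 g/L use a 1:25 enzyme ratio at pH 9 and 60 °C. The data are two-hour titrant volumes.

Untreated citrated plasma would call for dialysis first, because its small solutes suppress measured hydrolysis even in dilute runs. Our isolate is already desalted, so we will compare loadings directly.

We will calculate percentage hydrolysis as 100 × V × N / (m × 0.992 × 8.3), with V the base volume in mL, N its normality and m the protein mass in grams. We will report means and confidence intervals, test differences by one-way analysis of variance, and interpret them as effects of loading for this isolate.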